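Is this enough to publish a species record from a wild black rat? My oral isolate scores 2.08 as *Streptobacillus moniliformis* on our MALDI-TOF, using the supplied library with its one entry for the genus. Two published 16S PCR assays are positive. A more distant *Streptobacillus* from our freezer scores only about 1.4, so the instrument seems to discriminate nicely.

The usual practice is to accept 2.0 plus PCR, but an unlisted sister species can pass both through shared peaks and primer sites, even at around 90% genome identity. Your freezer strain tests only rejection of distant relatives. Write "*Streptobacillus* sp." and call the species presumptive.

To go further, compare almost complete 16S, first 300 bases included, with type strains. True members should be about 99.8–100% identical, and a 98% cutoff is too loose. Then make a bootstrapped maximum-likelihood tree from concatenated *groEL*, *recA* and *gyrB* alignments, with type strains and several confirmed isolates. Claim the species only if yours nests within it. For borderline placement, run average nucleotide identity both ways against the type strain. Below the 95–96% boundary, withhold the name. Biochemical cards will not settle it.

This error is sparsely documented, and experience varies between labs. Check yours by adding sequence-verified spectra and seeing whether the closest relative separates in both scores and a dendrogram.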